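To learn how well blood can collect surplus cholesterol, researchers bathe immune cells in serum and measure what comes out. Experience with human serum says that one transporter does a good part of the work. With mouse serum it does only a little, perhaps because its favoured receiving particle is scarcer.

Soil ecologists have a similar difficulty. Their recipe for keeping earthworms moist was devised for artificial soil, and it can leave field soils too dry, since narrow pores withhold water from the animals. In each trade, a description of the familiar material has quietly become a rule for all materials.

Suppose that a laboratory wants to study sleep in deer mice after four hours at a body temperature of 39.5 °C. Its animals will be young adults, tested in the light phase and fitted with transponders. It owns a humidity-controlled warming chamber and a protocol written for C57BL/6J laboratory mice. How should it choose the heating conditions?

The handy number once again comes from a different subject, and will predict that subject's behaviour whatever is put in its place. C57BL/6J is this laboratory's human serum or artificial soil, and its peculiarity is settling just one degree above the warm air. Should deer mice settle further above it, an intended fever could become heat injury, and its aftermath be reported as ordinary sleep after fever.

Whether they do has to be measured, but there is reason for care. C57BL/6J mice reach the target in a chamber at 38.5 °C. Another laboratory strain, C58/J, goes beyond 40 °C there and needs only 33.5 °C, although it is the cooler animal at rest.

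The laboratory should therefore try two or three deer mice at around 33.5 °C, under limits agreed with its veterinarian. It should read their temperatures every five minutes until steady, and warm the air by half a degree to a degree only when they level off short of the target. The right setting is the one that keeps each animal between 39 and 40 °C for all four hours.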